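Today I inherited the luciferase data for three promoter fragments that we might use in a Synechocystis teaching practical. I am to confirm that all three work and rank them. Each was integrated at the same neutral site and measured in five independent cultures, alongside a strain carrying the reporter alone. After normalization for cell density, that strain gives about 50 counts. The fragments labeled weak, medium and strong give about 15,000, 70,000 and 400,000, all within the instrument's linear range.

Can I use the reporter-only strain as my blank? It does not necessarily share the background of a strain with an insert, since added DNA can interrupt incoming transcription or change how the message is translated. That matters for a fragment reading within a few-fold of the blank, where lost background can offset real promoter output. In that range I would withhold judgment until I had the same fragment with its promoters disabled by −10 substitutions.

The label "weak" made me look twice, but that fragment is three hundred times above the blank. Even if its actual background were zero or 200 counts, my answer would shift by about one percent at most. The gaps between fragments are several-fold, so neither the activity calls nor their order depend on the baseline.

I will subtract the reporter-only mean from each fragment's mean, propagate the two standard errors as usual, and plot the individual cultures on a log axis. All three work, in the order labeled, and I need no further constructs.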